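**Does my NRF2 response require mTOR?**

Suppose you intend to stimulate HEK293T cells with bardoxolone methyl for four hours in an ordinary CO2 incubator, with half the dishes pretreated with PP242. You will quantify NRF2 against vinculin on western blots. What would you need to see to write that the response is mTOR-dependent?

**Problem.** A missing band under PP242 is not enough. This inhibitor abolishes drug-induced NRF2 accumulation in normoxic HEK293T cells, yet the response survives Torin1, rapamycin, and removal of serum and amino acids. Not every lab sees the same thing, so check your cultures.

**Possible cause.** PP242 most likely has another target, whose identity is unsettled. Alternatively, it may inhibit mTORC1 more completely.

**Action.** Run vehicle, PP242, 250 nM Torin1, 20–100 nM rapamycin and deprivation together, each with and without activator, and repeat independently. Subtract unstimulated from stimulated normalized NRF2, then compare with vehicle.

Prioritize Torin1, since rapamycin and deprivation can leave mTOR partly active. Titrate it alongside PP242 until it matches or exceeds PP242's suppression of phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473. Also go severalfold above the dose that erases those bands, as blank lanes can mask activity.

**Decision.** When neither drug blocks induction despite near-complete marker loss, write that no mTOR requirement was detectable here. When both do, confirm genetically. When only PP242 does, describe the effect as probably off-target.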